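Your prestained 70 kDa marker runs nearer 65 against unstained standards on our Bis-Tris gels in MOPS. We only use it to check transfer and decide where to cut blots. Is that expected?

Yes, that is expected. The attached dye changes a protein's mobility by an amount that depends on the gel and buffer, so a band rated at 70 kDa in Tris-glycine commonly runs near 65 in Bis-Tris with MOPS. The manufacturer's migration chart usually lists values for each system.

It is fine for checking transfer and cutting blots. Treat that band as 65 on your gels and leave a few millimeters between the cut and your target. If a cut will be close, a quick Ponceau stain helps you follow any tilt across the lanes.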